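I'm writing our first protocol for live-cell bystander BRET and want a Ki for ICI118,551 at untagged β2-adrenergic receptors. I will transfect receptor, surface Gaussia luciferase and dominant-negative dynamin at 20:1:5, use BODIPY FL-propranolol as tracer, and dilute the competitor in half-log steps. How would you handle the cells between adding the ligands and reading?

Start by asking what else your number responds to. An indirect indicator often has several controls, and an experiment aimed at one may pull on another. Bacteriologists meet this when deleting efflux pumps turns up a gene used to indicate iron shortage, although envelope stress is what actually drives it.

The biology differs in your cells, but they also have a second control: the number of receptors facing the luciferase. Your dynamin construct stops removal from the surface without stopping delivery. Over two hours at room temperature, the dilute end of an ICI118,551 series reproducibly reads higher than tracer alone, possibly because more receptors emerge. Displacement is masked there, and a Ki from that curve can't be trusted.

So even with endocytosis blocked, put the binding step on ice, which restores the normal shape. Use 300 nM tracer in HEPES-buffered saline for two hours, alongside tracer-only, tracer-free and saturating-competitor wells. Add substrate and read straight away, unwashed. Since cold slows binding, confirm that a longer incubation gives the same IC50. Then calculate Ki = IC50/(1 + [tracer]/Kd), with a Kd obtained at the same temperature.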